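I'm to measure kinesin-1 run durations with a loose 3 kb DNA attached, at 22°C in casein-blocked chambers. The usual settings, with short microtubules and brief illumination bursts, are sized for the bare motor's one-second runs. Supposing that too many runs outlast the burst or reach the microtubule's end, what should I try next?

I'd be borrowing settings from an unmodified molecule for one with a huge appendage. Additions can change interactions even when the protein looks healthy. A well-expressed bacterial protein can fail to enter host cells with a reporter on one end, possibly because its delivery signal is covered.

My appendage is the DNA, and its particular effect is to lengthen runs, probably because slow diffusion lets detached motors rebind unseen. Dropping unfinished runs would cut off the tail and underestimate the mean.

Even with negligible drag, I should provisionally expect 1.4–1.5 seconds. I'll choose illumination, movie length and microtubules to capture the tail of a distribution with a two-second mean. I'll also mark the DNA in a second colour and fit its carriers separately, using cargo-free motors as my control.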